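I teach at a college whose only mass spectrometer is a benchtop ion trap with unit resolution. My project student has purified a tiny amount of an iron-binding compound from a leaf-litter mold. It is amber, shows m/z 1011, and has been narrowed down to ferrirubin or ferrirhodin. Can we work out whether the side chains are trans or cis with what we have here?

You probably can, provided you remove the metal, since both compounds look alike when you fragment 1011. Have your student treat some with 8-hydroxyquinoline, extract with chloroform, desalt the water phase, and select the protonated ligand at 958.

The trans isomer expels hydroxyornithine without surrendering any acyl groups, so expect 828 to rank among the tallest peaks, accompanied by 716, 759 and 629. The cis isomer chiefly sheds acyls, giving 846, 734 and 622. It also makes a weak 828 that your trap cannot distinguish by mass, so judge the whole pattern and borrow standards if it is borderline.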